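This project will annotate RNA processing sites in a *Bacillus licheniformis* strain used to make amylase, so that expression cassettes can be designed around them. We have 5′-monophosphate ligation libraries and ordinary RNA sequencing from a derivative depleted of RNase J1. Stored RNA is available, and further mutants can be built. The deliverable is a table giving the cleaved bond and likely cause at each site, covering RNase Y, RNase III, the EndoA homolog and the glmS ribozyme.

The natural first pass is to assign one cut immediately before each peak. That suits RNases Y and III, which leave monophosphates, but EndoA and glmS leave unligatable hydroxyls. In RNase J1-deficient *B. subtilis*, an unidentified activity shortens those products by two nucleotides and exposes a monophosphate. The first nucleotide after the cut, +1, is nearly empty, while +3 carries the peak. Whether our species does the same is unknown to us, so we will measure the offset before correcting anything.

1. We will divide each position's count by the 90% winsorized mean of the downstream 50 nt, skipping the nearest two. Initial calls will require a ratio above 7.5 and more than 10 reads per million coding-sequence reads. Neighboring peaks will be inspected before merging, because repeated trimming can produce several from one cut.

2. We will locate original 5′ ends by end-enriched sequencing with cDNA circularization, which works regardless of phosphorylation. This is the decisive addition, and glmS will be our first test of the offset.

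3. We will map upstream 3′ ends in a derivative lacking the counterparts of the four known *B. subtilis* 3′ exonucleases, if it is viable. RNA will be ligated with and without prior dephosphorylation, since cuts that leave hydroxyls also leave 3′ or cyclic phosphates.

4. We will classify abutting, directly ligatable ends as untrimmed cuts. Where only the circularization end abuts the upstream fragment, and a monophosphate peak lies just downstream, we will record a probable trimmed hydroxyl end and its offset.

5. We will check that each upstream end stays fixed even where downstream peaks are multiple. Deleting the initiating nuclease should remove both original and shifted ends after normalization to local abundance. We will search unexplained peaks for a nearby EndoA motif.

The table will list the cleaved bond and the observed peaks in separate columns.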